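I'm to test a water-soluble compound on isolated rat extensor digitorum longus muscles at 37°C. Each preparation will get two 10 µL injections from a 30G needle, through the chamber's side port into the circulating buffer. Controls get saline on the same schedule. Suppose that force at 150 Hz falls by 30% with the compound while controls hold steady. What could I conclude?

Injection followed promptly by a strength test makes me ask whether delivery itself injures the specimen. A thin track through long working elements can disable far more material than it displaces. That is probably why two lengthwise 30G passes through this muscle cost about 30% of maximal force, even with no fluid.

But that requires the needle to cross fibers. Mine stops in the buffer, and the compound reaches the muscle by diffusion. The matching percentage would be a coincidence.

Steady controls would also account for time in the bath and the added saline. I could conclude that the compound depresses tetanic force at this concentration, and I'll run the two groups as planned.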